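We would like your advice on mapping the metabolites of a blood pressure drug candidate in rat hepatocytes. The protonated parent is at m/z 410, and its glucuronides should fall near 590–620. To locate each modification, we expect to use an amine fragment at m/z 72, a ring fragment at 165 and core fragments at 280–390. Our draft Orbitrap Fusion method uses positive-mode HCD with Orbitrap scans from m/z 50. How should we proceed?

You may not get the amine ion and strong core ions in a single scan. Opening the range to 50 looks like the way to capture both, but on a Fusion it can leave fragments above about five times the lower limit poorly detected. Your core ions all lie in that region. Only a few illustrative spectra support this, and the picture changes between labs, so don't surrender m/z 72 without a test.

First, infuse the parent drug, which is close to m/z 400 and has fragments on either side of 250. Collect several alternating acquisitions with lower limits of 50 and 85, varying nothing else. Follow the absolute intensity of each fragment. If the core ions climb each time you select 85 while m/z 165 changes little, your instrument is affected. The remaining steps apply only in that case.

Second, move the main method to 85. It is a practical choice rather than a demonstrated optimum. Confirm that the parent gives its expected core ions and that standards with library spectra match them well.

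Third, try a separate scan from 50 for the amine ion, or a second injection if your peaks are too narrow for a longer cycle. The injection uses more sample and run time. This pairing has yet to be validated, so verify that it recovers m/z 72.

Fourth, decide whether you need glucuronide fragments above about 425, which may still be weakened at 85. If you do, compare 85 with a higher limit on a heavier standard. If they strengthen, divide the highest required fragment m/z by five, giving 120 for 600. Treat that as an educated estimate that removes still more small fragments.

If the core ions climb and 165 holds, acquire from 85 and try the extra scan for the amine. If they don't climb, run your draft method unchanged.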